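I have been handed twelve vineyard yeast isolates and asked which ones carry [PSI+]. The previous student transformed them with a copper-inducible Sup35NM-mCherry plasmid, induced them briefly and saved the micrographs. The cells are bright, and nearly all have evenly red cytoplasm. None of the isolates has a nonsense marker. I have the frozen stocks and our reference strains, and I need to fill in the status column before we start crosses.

My first impulse is to enter [psi-] for every evenly red isolate. But known [PSI+] strains usually look like that with Sup35NM-mCherry too. The fusion is probably cleaved into fragments that glow but cannot join aggregates. That mechanism is unproven, but I cannot take brightness as evidence of a working reporter. These entries must read "undetermined".

What I need most is a different tag. I will transform the original stocks with Sup35NM-GFP, or Sup35NM-TagRFP-T if we need red. Known [PSI+] and [psi-][pin-] strains will get the same plasmid and the same 50 µM copper sulfate. I will use the shortest induction that gives clear foci in the positive strain. If it stays diffuse, I cannot call anything negative.

Then I will compare each isolate's fraction of cells with foci against both references. Rings and rods get their own tally, since they suggest new aggregation in [psi-][PIN+] cells. With no nonsense marker available, I will confirm my calls by looking for SDS-resistant Sup35 on a semi-denaturing agarose gel.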